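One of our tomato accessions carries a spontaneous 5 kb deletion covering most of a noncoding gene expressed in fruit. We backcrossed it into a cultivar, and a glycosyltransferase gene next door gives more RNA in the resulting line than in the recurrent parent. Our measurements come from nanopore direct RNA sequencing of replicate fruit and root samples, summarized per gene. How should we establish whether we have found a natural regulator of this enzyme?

First find out where the extra molecules begin. A natural deletion can remove transcript ends on either strand just as an engineered one can. Any promoter left outside it, annotated or otherwise, may then send RNA into the enzyme gene, even if the two annotated genes point away from each other. A per-gene summary can credit those molecules to the enzyme.

1. Align each line to its own allele and keep unique alignments. View fruit coverage on each strand across the entire region, including both flanking genes, at a scale that shows sparse reads. This comparison matters most.

2. In the parent, locate transcripts that start in retained DNA and finish in the missing segment. Include short antisense RNAs and starts upstream of the annotation. Direct RNA reads are often truncated at the 5′ end, so treat apparent starts cautiously.

3. In the deletion line, see whether those transcripts stop short of the neighbor or enter it.

4. Define two shared windows, from the promoter to the near breakpoint and from the far breakpoint to the enzyme gene. Test stranded counts between lines. Reads per window kilobase per million mapped reads is the usual short-read measure, but with long reads, compare extended molecules per million directly with the enzyme's gain per million.

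5. Search for single reads that cross the junction and continue into the gene. These show continuity without assembly. If they are scarce, use strand-specific RT-PCR. Do not assume that they produce enzyme.

6. Check roots, provided the surviving promoter is off there. A difference that persists could come from DNA elements, sampling, developmental stage, or linked donor sequence.

An extension would justify describing an effect of this deletion, with the locus's normal role undecided. Reinstating a terminator would test the cause. Finding none counts against readthrough only at adequate depth, and standard direct RNA libraries miss molecules without poly(A) tails. Even then, RNA, transcription, and DNA effects need separating.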